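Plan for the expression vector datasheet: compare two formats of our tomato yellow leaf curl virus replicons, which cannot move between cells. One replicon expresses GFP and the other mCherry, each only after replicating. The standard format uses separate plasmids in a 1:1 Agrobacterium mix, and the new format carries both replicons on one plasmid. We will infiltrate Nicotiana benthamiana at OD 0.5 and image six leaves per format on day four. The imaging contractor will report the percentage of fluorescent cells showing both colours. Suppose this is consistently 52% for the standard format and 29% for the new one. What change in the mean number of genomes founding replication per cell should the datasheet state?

We can turn colour overlap into a founder number if green and red genomes start replicating independently, equally often and with Poisson counts. With a total mean of m, the double-coloured share of fluorescent cells is then tanh(m/4). Our 52% gives about 2.3 and our 29% about 1.2, an apparent halving. Counting only cells with at least one founder, the means would be about 2.6 and 1.7.

Several worries do little to that calculation. The replicons cannot move, so spread is not creating double-coloured cells, and expression requires replication, so we are not counting idle T-DNA. The formula already allows for unreported dark cells. Consistency across six leaves also makes sampling noise an unlikely explanation for a 23-point gap.

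The difficulty is that the format change alters the very assumptions we need. Separate plasmids arrive from different bacteria, making independence a reasonable approximation. On one plasmid, the replicons travel together and share a template for release. If each then started with its usual probability, we would expect overlap to rise, particularly as every bacterium now carries both. A fall suggests something else is happening. Fewer founders is one possibility, but release of one replicon might compromise its neighbour, or position on the plasmid might favour one colour.

Would that be enough to matter? If we hold the mean at 2.3 and split founders roughly 84 to 16 between colours, we get about 29% double-coloured cells with no loss of founders at all. The contractor's single percentage cannot reveal that imbalance. Even balanced colours would leave open whether one released replicon multiplies and seeds several founders of its own colour.

The datasheet should state no change in founder number, up or down, because this assay does not determine it. We should report that two-colour expression fell from 52% to 29% of fluorescent cells with the single plasmid. I am confident that a halving is unsupported by these data, although unequal or interfering replicon release remains an unproven risk.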